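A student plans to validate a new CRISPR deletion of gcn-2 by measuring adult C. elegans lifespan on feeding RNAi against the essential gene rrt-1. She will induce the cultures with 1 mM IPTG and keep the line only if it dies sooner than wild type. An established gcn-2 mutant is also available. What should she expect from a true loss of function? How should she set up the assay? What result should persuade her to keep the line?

1. The gap depends on induction. Established gcn-2 mutants die about as early as wild type at 1 mM, but roughly 10% sooner at 0.25 mM. Her plan could discard a good allele.

2. Whether or not partial knockdown explains this, she should induce the liquid cultures at 0.25 mM, include the established mutant, and give every strain identically induced empty-vector controls.

3. She should keep the line if, relative to those controls, it reproducibly loses more lifespan than wild type, as the established mutant does.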